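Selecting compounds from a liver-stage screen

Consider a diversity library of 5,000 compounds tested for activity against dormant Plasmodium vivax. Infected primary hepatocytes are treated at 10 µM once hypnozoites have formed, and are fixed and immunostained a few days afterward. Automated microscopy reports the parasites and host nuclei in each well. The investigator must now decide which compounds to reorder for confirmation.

Reorder compounds that reduced host nuclei by roughly 20% or more, even when hypnozoite numbers are unchanged, and test them at lower doses. One tenth and one hundredth of the screening concentration suffice for a first look.

It may seem that killing the host should eliminate the parasite too. However, a damaged hypnozoite remains countable until cleared, and poisoned cultures often fail to clear it. The inhibition curve is consequently bell-shaped, and 10 µM may lie beyond the peak for a selective compound. Conventional hit picking would discard it.

Also reorder nontoxic compounds exceeding about 75% inhibition, calculated as 100 × (vehicle − test)/(vehicle − positive control). Confirm promising members of both groups with duplicate twelve-point, threefold series starting at 50 µM. Display toxic, rebounding points without fitting them, and demand reproducible activity at concentrations that spare the nuclei.

Most toxic compounds will prove nonselective. The rebound's mechanism and typical size remain uncertain, so locate it by plotting both counts against dose. It should not be assumed for direct viability readouts.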